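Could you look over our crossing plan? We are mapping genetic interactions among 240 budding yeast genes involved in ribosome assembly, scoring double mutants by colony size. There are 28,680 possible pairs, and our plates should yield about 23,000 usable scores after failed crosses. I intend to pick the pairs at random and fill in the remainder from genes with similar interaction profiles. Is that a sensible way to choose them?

Yes, pick them at random. Scattering can falter when half or more of a map goes unmeasured, probably because genes share too few partners to reveal their similarity. Crossing a random reference panel against every gene can then work better. You will measure 80% of pairs, however, so two genes will share about 240 × 0.8², or 154, partners. Coverage of roughly 60% or more favors your plan.

Experience differs between labs, so withhold a few hundred scores from all calculations, predict them, and check the correlation with their measured values.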